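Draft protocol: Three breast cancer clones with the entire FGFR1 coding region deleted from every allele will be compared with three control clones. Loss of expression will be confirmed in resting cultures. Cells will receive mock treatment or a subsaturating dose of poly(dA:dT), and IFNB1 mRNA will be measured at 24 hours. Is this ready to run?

Comments: Loss of function is checked before a treatment and assumed afterwards. That can hide an effect if the treatment brings the missing product back. With shRNA, poly(dA:dT) can restore FGFR1 mRNA within 24 hours while controls stay unchanged, so one must measure it at harvest and change methods if it returns.

Whatever its mechanism, such recovery requires a gene to transcribe. These clones have no copy left, so the resting check holds after stimulation. Go ahead as drafted:

1. Confirm loss of expression at rest, and seed all clones equally.
2. Apply mock treatment or poly(dA:dT) for 24 hours.
3. Measure IFNB1 and a reference gene.
4. Compare induction between genotypes, treating clones as the replicates.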